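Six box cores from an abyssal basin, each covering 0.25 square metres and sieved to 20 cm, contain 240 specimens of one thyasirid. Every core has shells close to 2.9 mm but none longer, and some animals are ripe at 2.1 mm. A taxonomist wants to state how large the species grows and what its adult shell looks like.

Consider how a large animal reaches the sieve. Suppose such animals occur at density D, with a fraction p living within the sieved layer. Cores of total area A then catch DpA of them on average.

If they are randomly scattered, the chance of catching none is exp(−DpA). Setting this to 0.05 gives a 95% upper limit of Dp ≈ 3/A. Here A is 1.5 square metres, so two large animals per square metre could occupy the sieved layer undetected. Clustering loosens that limit.

Most importantly, p is unknown. As it approaches zero, D becomes unconstrained, however many similar cores are taken. The 240 small specimens never enter the calculation, and their ripeness sets no ceiling, because growth and shape change can continue afterwards.

The remedy is to raise both p and A. Examine deep-digging, large-volume trawl samples, and connect any larger shells through prodissoconchs or DNA. Otherwise, report "to 2.9 mm in these cores, ripe at 2.1 mm, full-grown size and form unconfirmed." Deep burial remains an untested explanation, and no corrected maximum can be calculated.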